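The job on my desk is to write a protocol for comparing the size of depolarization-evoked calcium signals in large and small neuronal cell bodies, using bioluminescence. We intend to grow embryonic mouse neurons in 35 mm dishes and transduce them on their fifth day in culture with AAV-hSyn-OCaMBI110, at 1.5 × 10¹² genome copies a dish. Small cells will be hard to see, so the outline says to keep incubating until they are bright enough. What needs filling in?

"Until they are bright enough" is a risky stopping rule for this much Orange CaMBI 110. The neurons are usable four days after transduction, but by five the sensor has formed widespread puncta. Punctate cells produce little light and no evoked response, so anyone following the outline could see a dim dish, wait, and make matters worse. Linking through the sensor's two dimeric CyOFP1 units might explain the puncta, as might accumulation at degradation sites, but I don't need that resolved to write the steps.

1. Express BRIC in place of Orange CaMBI 110, keeping the expression protocol. This is the change that matters most. BRIC doesn't form puncta in these neurons, and it gives the larger response even after the orange sensor's punctate cells have been removed.
2. Image in 100 µM diphenylterazine. Acquire a baseline, raise potassium to a final concentration near 30 mM, and divide each cell's change in light by its background-subtracted baseline.
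3. For any dishes that must carry Orange CaMBI 110, fix the session at day 4 after transduction. Use 100 µM furimazine and the same stimulus.
4. In those dishes, reject punctate cells from a fluorescence picture taken beforehand, without consulting the traces. Give the rejected share separately for large and small cells, since uneven losses could distort our comparison.
5. To confirm the orange sensor's window in our hands, tally punctate and diffuse neurons on days 3, 4 and 5. Once both appear, give a sister dish furimazine followed by potassium and compare the two kinds within one field. Longer incubation is reasonable only while cells remain diffuse and responsive.
6. Inspect any dim orange culture for puncta, and replace it if they are widespread.

I will delete the open-ended incubation and circulate the protocol with BRIC as the default.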